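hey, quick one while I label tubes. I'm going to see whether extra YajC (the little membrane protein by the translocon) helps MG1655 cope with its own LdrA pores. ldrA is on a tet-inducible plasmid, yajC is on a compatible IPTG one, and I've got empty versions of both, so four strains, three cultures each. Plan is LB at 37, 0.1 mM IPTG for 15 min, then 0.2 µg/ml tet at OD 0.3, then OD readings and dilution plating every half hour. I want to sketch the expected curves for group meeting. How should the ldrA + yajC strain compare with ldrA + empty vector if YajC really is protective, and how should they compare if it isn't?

LdrA damages the inner membrane and drains the cell's energy, so growth should stall soon after induction. Arrested or dead cells still scatter light, which means OD will mostly show the stall, while plating will show any killing.

Could extra YajC just weaken induction and look protective? It would have to cut LdrA production substantially. Tet crosses the inner membrane by diffusion without a dedicated importer, and a 15-minute head start with moderate IPTG for one small protein is unlikely to change that much. Your yajC-only strain will also reveal any general growth burden, so I wouldn't redraw the curves for this.

Sketch OD and log CFU/ml against time, with all four strains starting together at OD 0.3. The double-empty and yajC-only strains should keep growing, roughly on top of each other. For ldrA + empty vector, draw OD flattening within roughly 30 to 60 minutes and CFU stalling or dropping, with the depth depending on how strongly your plasmid expresses.

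If YajC is protective, ldrA + yajC should sit above ldrA + empty vector, with OD climbing further and CFU falling less or recovering sooner. Draw it between that strain and the controls for partial protection, or alongside the controls for full rescue. If YajC isn't protective, the two ldrA strains should overlap within replicate scatter, stalling together and losing viability to the same extent.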